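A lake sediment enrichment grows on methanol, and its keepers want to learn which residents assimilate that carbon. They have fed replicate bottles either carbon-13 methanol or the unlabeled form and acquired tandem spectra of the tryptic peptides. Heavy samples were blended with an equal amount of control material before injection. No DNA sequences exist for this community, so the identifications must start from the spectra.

Build the database from pooled Casanovo predictions scoring above 0.99, and only then search. The reason follows from how peptides break.

Fragmentation leaves gaps, and residues within a gap can be swapped without changing the total mass. Repeated spectra of one peptide therefore yield both correct and incorrect predictions, each fitted to observed peaks. A search awards every spectrum to its top candidate, which may be an incorrect variant. Decoys had no such fitting, so the variant passes. Erasing it afterward does not promote the true sequence.

Now raise the cutoff. Let L count correct labeled peptides lost from the database, and G those newly identified because their rivals vanished. The net change is G − L, which can be positive. Filtering finished results forces G to zero, so only a new search can deliver the gain.

Accordingly, search intact peptides at a 1% false discovery rate for each of several cutoffs, and quantify incorporation. Select the cutoff maximizing labeled peptides that occur in two or more samples and match plausible references. Direct evidence for this mechanism is narrow, so check which spectra switch sequence.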